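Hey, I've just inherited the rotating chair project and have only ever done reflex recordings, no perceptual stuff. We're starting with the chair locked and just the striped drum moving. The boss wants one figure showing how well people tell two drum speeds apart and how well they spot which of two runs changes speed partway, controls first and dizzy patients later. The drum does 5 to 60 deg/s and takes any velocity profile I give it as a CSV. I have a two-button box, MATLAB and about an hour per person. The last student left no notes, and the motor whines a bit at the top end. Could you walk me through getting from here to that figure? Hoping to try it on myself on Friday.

Make both tasks two-interval choices, asking "Which was faster?" or "Which changed speed?" Use a 20 deg/s base and stay below about 40 to avoid the whine. Show each run for 2 s, with lights off or eyes closed during spin-up, which also limits illusory self-rotation. Provide a stationary fixation point.

For changes, add a smooth 200 ms ramp up from the base near the middle. Randomize interval order, and vary each run's starting speed independently by about 20% in this task so that overall speed is a poor clue.

If you instead straddle a fixed base, say 18 to 22 against a steady 20, score it as (end speed - base)/base, here 10%. People can then just compare end speeds, so plotting the full change would make an equally sensitive person look about 1.4 to 2 times worse, depending on strategy.

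Pregenerate CSVs for seven differences, say 3, 5, 8, 13, 20, 32 and 50%. Twenty shuffled trials each, at about 9 s per trial, takes 42 minutes for both tasks, leaving time for practice and breaks. Alternate task blocks. Fit with psignifit or Palamedes, fixing guessing at 50%, and read off 75% correct. Your figure is each person's two percentage thresholds as joined dots on a log axis.

On Friday, check the actual drum speed with the tachometer or video, then try 30 large-difference trials blindfolded. If you get 20 or more, add masking noise and lower the speeds. Use your own results to adjust the levels. Before recruiting, confirm ethics coverage and set a nausea stopping rule, with shorter blocks for patients.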